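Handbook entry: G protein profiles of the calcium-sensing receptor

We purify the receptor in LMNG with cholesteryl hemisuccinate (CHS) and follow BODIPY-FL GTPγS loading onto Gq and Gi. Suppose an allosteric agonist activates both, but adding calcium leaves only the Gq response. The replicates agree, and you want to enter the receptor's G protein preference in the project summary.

1. Record "Gi response undetected in LMNG/CHS, possibly for lack of a bilayer; lipid test pending." Detergent can remove one response under one ligand condition while sparing the rest. Your replicates and working Gq control share those micelles, so they cannot exclude this.

2. Repeat the comparison in lipid, because this is the deciding control. Move some of the same preparation into 12% DMPC:CHAPSO (2.8:1) bicelles. Test both G proteins with no ligand, calcium, allosteric agonist and both.

3. Use saturating ligands and stay well below the temperature that destroys half of binding in 30 minutes, since low occupancy and unfolding also weaken signals.

4. Compare responses with their own environment's ligand-free baseline by Dunnett's test, because basal activity can change in lipid.

5. Test the ligands separately and together in cells, since bicelles only approximate membranes. Measure IP1 for Gq and suppression of forskolin-stimulated cAMP for Gi.

6. If lipid restores Gi activation, report an environment-dependent loss. Claim ligand-directed selectivity if the loss persists in lipid and cells.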